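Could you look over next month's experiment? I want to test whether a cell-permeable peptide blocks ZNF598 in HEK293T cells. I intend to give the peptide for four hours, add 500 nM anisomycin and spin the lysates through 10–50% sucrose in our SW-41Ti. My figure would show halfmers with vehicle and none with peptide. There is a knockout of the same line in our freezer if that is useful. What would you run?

Thaw the knockout, because it will define what inhibition looks like. Human cells given anisomycin can retain halfmers without ZNF598, so your proposed figure could make a working peptide look useless.

Run vehicle, peptide and knockout cultures through an anisomycin time course, each with its own anisomycin-free baseline. Quantify polysomes, 80S and 60S as changes from baseline. Inhibition can appear as less polysome loss together with less gain in both 60S and 80S. Give halfmers their own panel, and judge the peptide on the changes that clearly divide vehicle from knockout.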